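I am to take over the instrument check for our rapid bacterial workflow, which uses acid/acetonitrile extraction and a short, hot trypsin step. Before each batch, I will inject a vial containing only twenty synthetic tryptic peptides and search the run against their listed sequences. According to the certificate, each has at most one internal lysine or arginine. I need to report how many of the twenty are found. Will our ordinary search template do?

My first thought is the template's limit of two missed cleavages. Quick, hot digests of Gram-negative formic acid/acetonitrile extracts leave many peptides beyond that limit, invisible to the search. For those samples I would start at five and compare limits at a fixed false discovery rate.

This vial, though, contains only known sequences with no more than one internal site. A limit of two already covers all twenty, and raising it could recover none that were missing. I will run the check with the ordinary template.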